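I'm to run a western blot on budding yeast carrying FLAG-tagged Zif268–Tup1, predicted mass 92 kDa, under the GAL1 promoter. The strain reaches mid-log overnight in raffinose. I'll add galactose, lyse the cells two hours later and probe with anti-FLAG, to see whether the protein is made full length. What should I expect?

Native Tup1 won't confuse the blot, since it has no FLAG tag.

I do notice a silencing domain attached to something that recognises only a short sequence. Such sequences recur throughout a genome, so genes the cell needs may be switched off too. That is probably why yeast expressing Zif268–Tup1 continuously fail to give pickable colonies, and why I'd use TetR for a working repressor.

But to spoil an experiment, that effect has to block the growth I need or change the thing I measure. My cells will have grown before induction, and I'm asking only about the protein's size. Stray silencing may well begin within those two hours, but it won't change the length of the encoded fusion.

I'll keep the construct and run the blot as usual, with an uninduced lane. Intact protein should give a galactose-dependent band in the region of 92 kDa.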